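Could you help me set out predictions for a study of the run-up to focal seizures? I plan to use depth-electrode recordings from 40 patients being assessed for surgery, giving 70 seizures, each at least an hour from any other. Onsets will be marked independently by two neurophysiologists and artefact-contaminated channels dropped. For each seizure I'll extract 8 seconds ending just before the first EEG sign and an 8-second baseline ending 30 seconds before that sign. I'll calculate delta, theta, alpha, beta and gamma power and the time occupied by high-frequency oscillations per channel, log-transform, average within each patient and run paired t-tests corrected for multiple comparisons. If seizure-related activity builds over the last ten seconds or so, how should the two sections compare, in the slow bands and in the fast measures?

I'll start with what separates the two sections besides proximity to the seizure. The baseline runs from 38 to 30 seconds before onset and the test section covers the last 8 seconds, leaving a gap of just 22 seconds. Contacts, medication and time of day are shared, so those should cancel. A build-up lasting about ten seconds would leave the baseline untouched, and the hour between seizures makes postictal recovery negligible over that gap.

Would vigilance cancel too? A patient could wake or doze off between sections, and sleep strongly affects both slow power and high-frequency oscillations. But to shift the group result, transitions would have to be common and mostly in one direction within that short interval. Random drift mainly adds noise. Some seizures are preceded by arousal, which would not cancel, but I would expect that in a minority, and it may itself be part of the run-up. Checking sleep state where scalp EEG or video is available would be enough.

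I also wonder whether fast activity might rise at the expense of slow activity, as it can during a low-voltage fast onset. That pattern belongs to the visible seizure, which the window excludes. Beforehand, growing synchronous activity, sharp transients and their accompanying slow waves should add power at low as well as high frequencies. Provided I use absolute power, a gain in one band forces no loss in another.

So I predict that the final 8 seconds will show higher delta and theta power, higher alpha, beta and gamma power, and more time occupied by high-frequency oscillations than the baseline. The increases should be modest, because averaging includes weakly involved channels, and the oscillation measure will probably be noisiest because events are sparse in 8 seconds. The paired design is suitable for detecting that pattern.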